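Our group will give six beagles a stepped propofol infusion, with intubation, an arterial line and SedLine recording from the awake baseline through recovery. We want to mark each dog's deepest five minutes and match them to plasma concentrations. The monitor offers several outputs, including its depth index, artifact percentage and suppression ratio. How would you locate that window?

You are looking for the moment when a signal is weakest, using numbers that software has derived from it. Near that floor, processed outputs can change their meaning. A quality warning may reflect true silence, perhaps because noise then dominates, but it needn't do so consistently. Neither its presence nor its absence tells you the state of the source.

That leaves two ways to pick the wrong window. Searching only unflagged data could skip the flattest EEG, while taking the artifact peak as a sign of depth could land you in a period of movement. Either would pair your plasma values with a lighter state than you intended.

In dogs, SedLine does sometimes mark heavy suppression as artifact without movement, especially under sevoflurane. With propofol, however, expect artifact to be higher awake and possibly just a few percent when most of the trace is flat. Nobody knows why the results differ, and they rest on little evidence, so allow for either behavior.

Export the raw EEG with suppression ratio, muscle activity and artifact, and keep everything at first. Shortlist windows with high suppression ratios, and add any flagged stretches where muscle activity is low. Confirm that impedance was acceptable, then score each from the raw trace as 100 × suppressed time / total time. Take the highest-scoring five minutes for each dog, whatever its artifact value. During the session, let a flattening trace prompt a check of infusion rate and blood pressure, even if the artifact display is near zero.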